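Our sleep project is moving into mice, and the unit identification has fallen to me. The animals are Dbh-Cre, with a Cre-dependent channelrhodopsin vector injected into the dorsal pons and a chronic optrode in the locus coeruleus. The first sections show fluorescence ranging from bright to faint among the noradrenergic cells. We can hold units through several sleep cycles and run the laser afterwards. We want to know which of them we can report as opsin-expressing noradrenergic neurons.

Those faint cells matter. A small photocurrent can need tens of milliseconds to charge a locus coeruleus neuron to threshold, and the resulting spike time wanders. The familiar short-latency test would mostly select my brightest cells. With weak expression, it can miss a third to a half of those that light excites, and filing them as uncertain loses them just the same.

That test is meant to reject cells driven through synapses. Here only noradrenergic cells should carry opsin, and their local effect appears to be inhibitory. I can therefore let sustained illumination decide.

I will begin each identification block with two minutes of spontaneous activity, looking for broad spikes. The burst and pause after contralateral paw pinch can be checked in a final anaesthetised session. Next come fifteen 1 s blue pulses, starting at about 20 mW, separated by 20 s or however long recovery takes. A unit is tagged when its counts reliably exceed those in the second before each pulse, at p < 0.01 by paired permutation, and its waveform is the same in light and darkness. I will settle these settings in a pilot.

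Flat or suppressed units are untagged, provided others nearby respond. The ambiguous category is for bad isolation, erratic responses or questionable illumination. Finally, I will measure latency, jitter and spike probability using twenty pulses each at 5, 20, 100 and 200 ms, spaced 3–5 s apart. Poor locking will never overturn a label.

The reasoning leans on young rat slices, and findings vary between laboratories, so I must verify it in our mice. I will confirm by dopamine β-hydroxylase staining that expression has not leaked, and test opsin-free animals. Since stimulation can wake a mouse, I also want simultaneously recorded units that stay unresponsive, which would argue against general arousal. Any claim resting on a single cell needs collision testing.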